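A chemist who finds a chlorinated impurity might blame the starting material. But hydrochloric acid, added to remove a protecting group, can replace bromine with chlorine on an electron-rich ring, probably by reversing the bromination. A treatment chosen for one change can deliver a second.

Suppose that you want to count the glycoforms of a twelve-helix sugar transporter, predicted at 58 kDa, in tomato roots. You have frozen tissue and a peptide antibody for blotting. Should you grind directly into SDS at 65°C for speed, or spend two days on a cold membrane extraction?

The quick route exposes a susceptible molecule to harsh conditions, which can add forms before you count them.

| Part | Synthesis | Blot |
|---|---|---|
| Treatment | Acid | Hot SDS |
| Vulnerable feature | Electron-rich ring | Hydrophobic helices |
| By-product | Chlorinated ring | Aggregate |

Suspect an overcount. Multipass proteins can form a dominant, discrete aggregate about 25% above the monomer. Because the glycosylated monomer can run below prediction, the aggregate passes for a glycoform. Whether this transporter does so needs testing.

Take the cold route. Extract membranes overnight at 4°C in 1% dodecyl maltoside with protease inhibitors, clarify, and denature overnight in reducing SDS buffer at room temperature. Before assigning bands, run a hot extract alongside, and treat upper bands that grow as lower ones fade as probable aggregates.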